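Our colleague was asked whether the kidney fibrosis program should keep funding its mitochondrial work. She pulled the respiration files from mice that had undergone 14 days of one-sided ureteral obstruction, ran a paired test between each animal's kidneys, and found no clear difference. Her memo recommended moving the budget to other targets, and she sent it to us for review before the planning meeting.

These files cannot justify dropping the work. After two weeks of obstruction, mitochondria in the opposite kidney can also be substantially impaired, and a paired test cancels whatever loss the kidneys share. Her result fits two healthy kidneys or two affected ones, and the memo should say so. Before deciding, she should run a new cohort with concurrent sham-operated mice, assay all three kidney groups together, and compare each side with sham using confidence intervals. The funding decision should rest on the difference between obstructed and sham kidneys.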